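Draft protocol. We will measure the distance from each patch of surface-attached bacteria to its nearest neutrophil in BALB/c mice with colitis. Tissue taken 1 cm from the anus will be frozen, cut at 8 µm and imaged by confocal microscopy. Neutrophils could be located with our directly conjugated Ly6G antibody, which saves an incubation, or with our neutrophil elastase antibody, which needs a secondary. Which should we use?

Comments. Either way, whatever stains becomes a neutrophil on your map. Labels named for one cell type often turn up in others, whose properties are then misassigned. A fly "heart" driver used to silence calcium entry genes also damages wings, probably by acting in their accessory pumps, so the heart is blamed for too much lost lifespan.

Here the misassigned property would be position. Your bacteria sit on epithelium, so any staining there would shrink the distances and suggest that neutrophils had homed to them.

Distal colonocytes do express Ly6G strongly, even when uninflamed, unlike proximal ones. Take the elastase option, with these additions:

1. Include E-cadherin and DAPI, and classify epithelial cells first.
2. Measure only to elastase-positive, E-cadherin-negative cells, confirming nuclear shape in a subset.
3. Mark neutrophils in the epithelium and crypt abscesses by hand, because adjacent signals overlap.
4. Run healthy tissue from the same position, where you should find almost none.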